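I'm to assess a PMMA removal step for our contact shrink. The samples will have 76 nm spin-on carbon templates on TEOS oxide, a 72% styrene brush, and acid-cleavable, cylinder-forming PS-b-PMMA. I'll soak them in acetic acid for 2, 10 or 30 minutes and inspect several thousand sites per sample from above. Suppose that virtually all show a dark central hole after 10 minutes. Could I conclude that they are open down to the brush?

Too small a sample is the standard criticism, and thousands of sites answer it. But every one of those observations is of the top, while the claim concerns a buried boundary made of something different from the walls. A common surface treatment needn't make two such boundaries alike. If the lower one pulls in the removable component, it can also gather the permanent component bonded to it, sealing the passage with nothing showing at the entrance.

For me, the removable part is PMMA and the permanent part is PS. A blind hole and a through-hole can both look dark, so my count would overstate how many are open. Even agreement between the 10 and 30 minute soaks would prove nothing about the floor, since acetic acid doesn't remove PS. I could end up approving a process that prints no contacts.

The specific trap is that a styrene-rich brush can render carbon PS-wetting while TEOS remains PMMA-wetting, perhaps from poorer grafting. The floor then holds a PMMA layer disconnected from the cylinder, with a PS plug between. Residue can reach roughly ten times the brush thickness.

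So I could claim only that the cylinder tops open. I'll request TEM cross-sections of the 10 minute sample and measure from hole bottom to oxide. That distance, divided by the in-hole rate and padded with overetch, will set a directional oxygen etch, mask permitting. I'll count contacts as open only in the oxide, after fluorocarbon etching and stripping.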